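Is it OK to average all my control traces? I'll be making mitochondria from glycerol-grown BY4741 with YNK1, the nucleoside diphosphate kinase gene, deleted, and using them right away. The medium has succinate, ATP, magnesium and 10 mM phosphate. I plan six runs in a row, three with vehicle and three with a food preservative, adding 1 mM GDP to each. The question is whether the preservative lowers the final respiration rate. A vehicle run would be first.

Average all three controls, including the one that opens the session.

The case where you shouldn't is fresh wild-type mitochondria. There, GDP about doubles the rate in the first run and lifts it by only a quarter or so later on, so a pooled control can make an inactive compound look inhibitory. But GDP stimulates through the kinase, which uses it and ATP to make GTP and ADP. Your strain lacks that enzyme. At your phosphate concentration there will be no GDP stimulation, and hence no oversized first response to inflate the mean.

Just follow everyday respirometry practice. Intersperse preservative and vehicle runs, keep the solvent and the amount of mitochondria equal, and rinse well between samples. Measure the final slope over the same window each time. You needn't spend aliquots waiting for a GDP response to settle.

The three runs per condition are technical replicates, so reduce them to one vehicle mean and one preservative mean. Do the same for a few independent preparations, and compare the paired means.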